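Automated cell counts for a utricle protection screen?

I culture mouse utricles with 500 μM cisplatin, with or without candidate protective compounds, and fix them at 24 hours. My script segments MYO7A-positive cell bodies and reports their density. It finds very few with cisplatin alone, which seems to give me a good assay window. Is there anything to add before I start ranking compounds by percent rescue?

First find out whether the cells your script misses are really gone. In neonatal mouse cochlea, that dose and duration can leave hair cells structurally intact with hardly any detectable MYO7A, most likely because translation is inhibited. If utricles behave similarly, you could be ranking compounds by their effect on staining. The cochlear evidence is limited and may not carry over, so test your own tissue.

Add phalloidin and a nuclear stain, and image from the bundles down through the supporting cells. Mark a hair cell as present wherever a bundle or cuticular plate belongs to a cell with an unfragmented nucleus. Do not require any MYO7A signal. Use orthogonal views so that you do not credit a supporting cell's nucleus to a hair cell.

Compare these densities with your script's output. They should match in untreated utricles, and an excess of structural counts after cisplatin points to marker loss. Also move parallel utricles into drug-free medium for 24 hours, which restores cochlear staining almost completely.

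If the counts disagree, rank by structure. Either way, recheck hits after washout, when apparent protection can disappear.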